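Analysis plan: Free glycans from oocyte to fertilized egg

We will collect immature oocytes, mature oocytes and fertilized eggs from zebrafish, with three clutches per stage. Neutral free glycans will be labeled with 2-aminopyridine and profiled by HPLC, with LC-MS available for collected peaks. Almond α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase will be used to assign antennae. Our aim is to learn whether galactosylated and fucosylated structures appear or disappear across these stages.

A peak's failure to shift will not by itself count as absence of a residue. In fertilized eggs, glycans assigned a Galβ1-4Gal cap can resist both enzymes, so a rise in capped forms could be misread as a loss of galactose and fucose. The resistance has been observed without being quantified, and the cap is inferred largely from composition and similarity to known zebrafish glycans. We do not know whether oocyte glycans behave alike, so every stage will receive the same checks.

1. We will obtain each peak's composition before interpreting its digests. Peaks with hexoses left over after allowing for the core and one galactose per antenna, such as Hex7HexNAc3dHex2, will be flagged as possibly capped.
2. We will validate both enzymes on an authentic glycan bearing a capped, fucosylated antenna. If none can be obtained, we will substitute a flagged peak and draw no conclusion about absence if it stays put.
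3. Digests will run overnight at 37 °C with 4 U of fucosidase or 5 mU of galactosidase, with fucosidase first in sequential treatments. We will also try 40 U and 50 mU, without assuming that these will succeed.
4. Galβ1-4GlcNAc and Lewis x controls will accompany every batch. Their digestion will support the usual reading of uncapped antennae only.
5. Whenever the standard or a flagged peak shifts, we will count the lost residues by MS, since an uncapped antenna alone may have been trimmed. We will adopt conditions only if they cleave the capped antenna.
6. Structures that remain will be scored "resistant, unresolved" and examined by MS/MS against standards, methylation analysis or NMR.

We will plot unresolved material separately at each stage, and report a residue as absent only where a cap-validated digest or an independent structural method supports that conclusion.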